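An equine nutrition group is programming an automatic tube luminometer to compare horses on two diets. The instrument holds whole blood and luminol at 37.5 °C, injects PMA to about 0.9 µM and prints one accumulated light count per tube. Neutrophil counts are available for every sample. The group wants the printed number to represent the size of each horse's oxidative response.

The usual approach is to accumulate light for 30 minutes, but in horses this ends before the brightest part of the response. To see the consequence, write the count collected by time T as C(T) = A × F(T), where A is total output and F(T) is the fraction emitted so far. Two samples then give the ratio (A₁/A₂) × (F₁/F₂). This reflects their true sizes only when the fractions are similar.

For mammals peaking at 10–15 minutes, half an hour includes the crest and some decline. Horse blood under these conditions peaks near 50–60 minutes, so F(30) is small and sensitive to any delay. A difference in speed can then pass for an effect of diet on capacity.

Therefore, program at least 90 minutes and save a reading every 5 minutes. Divide by the neutrophil count and compare whole curves, keeping the accumulated area as a secondary measure. Since support for this timing is thin, inspect a few trial curves on this instrument and run longer if they have not turned downward.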